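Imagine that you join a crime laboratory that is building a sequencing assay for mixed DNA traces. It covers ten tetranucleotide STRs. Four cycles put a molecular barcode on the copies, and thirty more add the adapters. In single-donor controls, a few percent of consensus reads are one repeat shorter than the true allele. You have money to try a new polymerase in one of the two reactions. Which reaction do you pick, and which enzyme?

Most of you will put the most accurate enzyme into the thirty cycles. But those short reads are stutter, caused by slipping strands, and a fidelity rating tells you about substitutions. Even a DNA-binding domain is no guarantee. Phusion Hot Start II and SuperFi II both have one, and both proofread, yet barcoding with SuperFi II can give about twice the stutter. We do not know why.

Spend your money on the four cycles. That enzyme can have the larger effect even before you collapse any reads. Consensus then removes roughly two thirds of the stutter, but the worse enzyme stays worse, because an early slip can become the majority of its family.

So start with Phusion, barcode the same known single-donor DNAs with each candidate, and leave the adapter reaction alone. Check that enough reads map to your STRs. For every locus, divide the reads one repeat short by all assigned reads, then repeat using consensus families of at least three reads. Set your thresholds from those values. The ranking has limited support, so measure again whenever the enzyme or lot changes.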